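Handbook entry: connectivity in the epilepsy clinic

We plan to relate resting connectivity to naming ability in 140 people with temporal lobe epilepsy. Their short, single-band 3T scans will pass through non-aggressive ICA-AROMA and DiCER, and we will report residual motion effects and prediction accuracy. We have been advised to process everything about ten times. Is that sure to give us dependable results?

No. Repetition shows how much a result moves, but makes no individual run steadier. In short, single-band 3T resting scans of healthy people, ICA-AROMA finds different components on each run, changing cohort motion metrics and prediction accuracy, and DiCER widens the spread. Stability in patients is unsettled, so we measure it before paying for roughly tenfold computation.

1. Write down the smallest difference that matters for each outcome. The spread needs a yardstick.

2. Lock preprocessing, exclusions and prediction folds, so that changes in these cannot be confused with denoising variation.

3. Run ICA-AROMA on the cohort three times with different random starts, and confirm that the decompositions differ. A reused seed gives agreement by reproducing a single solution.

4. Take each run separately through nuisance regression, DiCER, filtering and connectivity estimation. This matters most, because later steps can enlarge the spread that reaches the final result.

5. For each run, correlate every edge with mean framewise displacement across patients to obtain QC-FC. Compute mean QC-FC, its relationship with distance between regions, and naming prediction accuracy, since each outcome needs its own range.

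6. Apply DiCER twice to one saved ICA-AROMA output. Matching results point to ICA as the source. Differing results mean that DiCER also needs repeating in our pipelines without ICA.

7. Compare the ranges with the yardsticks from step 1. A spread far below them justifies stopping at three runs and reporting that spread.

8. For anything larger, extend to about ten runs, because three give only a rough view of the range. Reserve cluster time on the assumption that you will need all ten, and enter the mean, minimum and maximum of every outcome in the epilepsy report.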